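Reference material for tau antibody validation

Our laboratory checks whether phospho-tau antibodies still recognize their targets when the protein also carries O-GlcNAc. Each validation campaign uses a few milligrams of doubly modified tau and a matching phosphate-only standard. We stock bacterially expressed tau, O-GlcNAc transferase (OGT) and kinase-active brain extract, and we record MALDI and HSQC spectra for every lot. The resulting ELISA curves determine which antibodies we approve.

1. Glycosylate before using the extract. Although phosphorylated tau can be a somewhat better OGT substrate, even four or five phosphates prevent useful C8 enrichment. A sugar-poor standard could let a sugar-sensitive antibody pass.

2. Incubate 0.8 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc at 31°C and pH 7.6. Wait three days, because shorter reactions leave more sites empty.

3. Heat, clarify and collect narrow C8 fractions. Retain those with the largest mass gains, counting 203 Da per GlcNAc. This is your opportunity to raise occupancy by separation.

4. Lyophilize and desalt the remainder to remove acid, then repeat steps 2 and 3. Recycling brings recovery to roughly a third.

5. Phosphorylate the combined, desalted pools with extract and Mg-ATP. Include 10 µM PUGNAc, because the extract contains O-GlcNAcase. Treat the sugar-free standard identically.

6. Heat, spin and desalt, keeping all the tau, since another column run is unlikely to enrich it.

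7. Calculate site occupancies from HSQC intensities as modified/(modified + unmodified). Sugar barely changes total phosphate but may lower it locally, which could itself weaken an ELISA signal.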